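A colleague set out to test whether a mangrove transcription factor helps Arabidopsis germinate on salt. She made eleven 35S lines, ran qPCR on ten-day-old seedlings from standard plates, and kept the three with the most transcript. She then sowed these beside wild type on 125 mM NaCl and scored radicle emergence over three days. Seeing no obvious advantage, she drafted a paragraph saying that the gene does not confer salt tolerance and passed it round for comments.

The conclusion needs evidence that the transgene was expressed in seeds germinating on salt. Older, unstressed seedlings cannot supply it. Although 35S is called constitutive, stress can alter its activity or the stability of the RNA, and a real benefit can disappear along with the transcript. She should reselect her lines as follows.

1. Sow all eleven and wild type on control medium and 125 mM NaCl, with at least three independent pools of each.
2. Harvest at 48–72 hours, inside the scoring window. Because salt delays development, consider also comparing same-stage seedlings after 24 hours of salt or mock treatment.
3. Calculate ΔCt = Ct(transgene) − mean Ct(references), with references unaffected by salt.
4. Calculate retention = 2^−(ΔCt salt − ΔCt control). Values near one indicate stable expression. Weigh any drop against the spread among pools.
5. Rank by ΔCt on salt, lowest first. Repeat the germination assay with the leaders and report their retention.

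If well-expressed lines still show no advantage, her negative result stands for these conditions. If just one line loses expression, an insertion effect is likely and she should replace it. Loss across independent lines implicates the construct and leaves the tolerance question open.

Only in that last case should she test an unrelated reporter with the same promoter and terminator. A stable reporter directs attention to her transcript, which she should search for complementarity to stress-induced Arabidopsis microRNAs, including ones not known to target this family. She can disrupt candidate sites with synonymous changes, then compare native lines, recoded lines and wild type on both media, checking that the transcript persists and that germination and candidate downstream genes follow it.

Evidence for this remedy is thin. Even success would not prove microRNA cleavage, since recoding and new insertion sites can change expression in other ways.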